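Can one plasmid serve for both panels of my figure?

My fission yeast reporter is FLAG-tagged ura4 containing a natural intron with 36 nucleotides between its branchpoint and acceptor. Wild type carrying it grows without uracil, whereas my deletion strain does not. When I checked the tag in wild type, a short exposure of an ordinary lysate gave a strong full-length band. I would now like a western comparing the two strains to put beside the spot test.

Best answer: Reusing the plate reporter is the usual choice, and it falls down when wild type splices enough to grow but too little to give a band. Both lanes then look empty, hiding the defect.

Your wild type already gives a strong full-length band with this plasmid, so a decrease will be visible, whatever the intron spacing. Go ahead with it. Grow independent transformants of both strains with uracil while maintaining plasmid selection, load equal protein, and compare unsaturated bands after normalizing for loading. You need no additional constructs.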